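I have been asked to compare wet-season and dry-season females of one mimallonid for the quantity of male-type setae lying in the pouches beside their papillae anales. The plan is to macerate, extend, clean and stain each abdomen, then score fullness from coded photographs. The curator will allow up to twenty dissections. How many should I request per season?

Any estimate of sample size assumes that my score reflects what the moth carried. But these setae aren't anchored, and I would be scoring them after several manipulations. Procedures that clear away unwanted material also take wanted material with a poor grip. I remember that a myosin motor washed on beads keeps its tightest partner yet can turn up without calmodulin, probably because that partner lets go during the washes.

My equivalent of the wash is extension, which can by itself expel most of the setae. The evidence is too sparse to give me a correction factor. Full pouches could score as nearly empty in both seasons, concealing a real difference however many females I used.

So I'll start with two per season and change the order. After maceration, I'll photograph the retracted terminalia under water, dorsally and ventrally, before any brushing or flushing. Then I'll extend slowly, catch each side's contents in its own vial, and retake both views to check for loss. I'll compare the saved setae with the male's deciduous ones in length, thickness and shape. Fullness in the retracted images will be my score, and will guide how many more females I request.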